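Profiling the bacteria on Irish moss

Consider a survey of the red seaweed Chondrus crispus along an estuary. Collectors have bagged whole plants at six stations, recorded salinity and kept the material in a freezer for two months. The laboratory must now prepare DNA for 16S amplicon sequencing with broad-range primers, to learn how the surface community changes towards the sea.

The main decision is how to take the bacteria off the plant. Even a swab tears surface cells, and the primers amplify the chloroplast DNA that escapes. Grinding releases PCR inhibitors as well. Aim instead to detach whole bacteria and separate them before lysis, which remains possible after freezing.

1. Trim holdfasts and growing tips from thawed plants, and divide 1.5–5 g into evenly sized pieces.
2. Submerge them in sterile phosphate-buffered saline with 1% BFR Peroxyvir, whose detergents and enzymes loosen biofilm. Buffer alone frees few cells. Test any alternative product, because DNA from burst bacteria will not pellet.
3. Keep the tubes shaking at 180 rpm and 25 °C for two hours.
4. Sediment algal fragments for 15 minutes at 300 × g, and transfer the liquid.
5. Spin this liquid for 10 minutes at 10,000 × g and 4 °C.
6. Extract the pellet without beads, starting with GeneJET Genomic. Bead-beating soil kits tend to bring through more chloroplast DNA. For alginate-rich kelps, start with QIAamp Fast DNA Stool, as purity counts for more than quantity.
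7. Run PCR on neat, tenfold-diluted and hundredfold-diluted extract. If only dilutions amplify, purify further.
8. Sequence reagent blanks too, since contaminants loom large when DNA is scarce.

Support for this procedure comes from few species, and the benefit is not clear in all of them. First compare it with swabbing on triplicate pieces, scoring bacterial read count, the share of taxa found in every replicate and the chloroplast fraction, f. Where host fluorescence allows, SYTO9 staining before and after washing shows whether cells came off.

Red algae can still lose over a third of their reads to chloroplasts, so order the desired bacterial depth divided by (1 − f). Treat every station identically, because recovery methods shift abundances and it is unknown which profile is truest. Do not expect DNA fit for long-read sequencing.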